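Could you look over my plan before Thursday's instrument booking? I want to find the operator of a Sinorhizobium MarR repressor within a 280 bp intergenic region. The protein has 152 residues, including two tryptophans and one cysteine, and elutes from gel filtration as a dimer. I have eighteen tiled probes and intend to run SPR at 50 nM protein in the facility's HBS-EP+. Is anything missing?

Change the buffer before anything else. Add fresh DTT to 1 mM, both in the running bottle and in every protein dilution. HBS-EP+ has nothing to keep your cysteine reduced, and even if it cannot reach its partner within the dimer, it may bond to another dimer. Oxidized protein can light up all eighteen probes and bury the operator, probably because SPR registers the extra mass of linked dimers.

Keep 1 mM TCEP in the preparation, but don't count on what survives dilution. On Thursday, inject 10, 100 and 1,000 nM, and include an unrelated duplex. Your proposed 50 nM would fill only about a seventh of the sites if the KD were around 300 nM. Trim and align whichever probes stand out.

Should they all respond, pre-reduce an aliquot and repeat in fresh DTT before you touch concentration, salt or competitor. The evidence for this problem is limited to one repressor, and some relatives instead release DNA when oxidized, so book time for a DTT-free comparison too.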